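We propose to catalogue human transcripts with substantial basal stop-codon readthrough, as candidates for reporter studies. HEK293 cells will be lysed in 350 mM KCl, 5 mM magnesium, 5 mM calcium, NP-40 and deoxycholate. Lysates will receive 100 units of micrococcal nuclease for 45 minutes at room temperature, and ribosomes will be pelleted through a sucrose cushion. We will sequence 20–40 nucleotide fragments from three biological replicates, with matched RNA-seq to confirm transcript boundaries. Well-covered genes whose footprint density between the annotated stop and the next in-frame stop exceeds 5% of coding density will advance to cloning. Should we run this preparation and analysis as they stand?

Basal readthrough at most human stop codons is well below 1%, and only exceptional transcripts reach several percent. A 5% threshold therefore selects a very rare class, and it works only if other sources of downstream fragments stay well below that level. If one gene in a thousand is real and background lifts just one in a hundred over the line, about nine in ten clones will be false.

Matched RNA-seq should deal with misannotated boundaries, and good coverage with replicates limits counting noise. Neither removes a reproducible background from the preparation, so I need to ask what else will pellet and yield 20 to 40 nucleotide fragments.

The calcium supports micrococcal nuclease, but 350 mM salt is unfavourable for it, and the enzyme prefers A and U. Structured or protein-bound 3′ UTR segments could survive, particularly if incomplete digestion leaves them attached to heavy complexes. Findings vary between labs on whether high salt and incomplete digestion actually enrich these fragments. High salt strips some proteins and splits vacant ribosomes, which helps, but a cushion still does not select monosomes. Any ribosomes lingering or sliding beyond the stop during 45 minutes at room temperature would also count. With roughly one coding ribosome per 200 nucleotides, a 100 nucleotide extension reaches the threshold if just one transcript copy in forty carries a recoverable protected particle. That seems easy to achieve without translation.

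Normally I would distinguish these by reading frame, but this nuclease leaves ragged ends that blur triplet periodicity, and the proposed density rule ignores frame anyway.

I would not run this as it stands. I think it likely that downstream fragments unrelated to readthrough would dominate the list, although I cannot predict their exact level. I would switch to RNase I digestion at about 150 mM salt with monosome isolation, and advance only genes whose extensions show periodicity in the coding frame that ends at the next stop.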